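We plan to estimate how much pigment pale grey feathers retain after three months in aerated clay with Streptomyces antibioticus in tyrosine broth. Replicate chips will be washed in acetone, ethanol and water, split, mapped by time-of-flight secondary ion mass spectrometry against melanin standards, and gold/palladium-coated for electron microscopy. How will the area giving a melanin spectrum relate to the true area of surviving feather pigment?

The map will show where melanin is, so the question is whether the feather is its only source. Streptomyces antibioticus secretes tyrosinase, and with tyrosine and oxygen it makes a dark, DOPA-derived melanin closely related to feather eumelanin. Your incubation supplies the organism, substrate and air for three months. Pale grey feathers start with little pigment, so even modest bacterial production could rival it, and here production is likely to be substantial. The fragment spectra are unlikely to separate the two reliably.

Washing and splitting offer only partial protection. Polymerised melanin is largely insoluble in acetone, ethanol and water, and soluble precursors can penetrate and polymerise on keratin and clay. A clean cut through intact keratin might expose only native pigment, but degraded feather is thin and porous, and chips tend to split along the very interfaces where deposits collect. Because the instrument reads only the top few nanometres, a very thin film can make an unpigmented area positive. Clay or biofilm could hide some real pigment, but I would expect that loss to be smaller than the gain.

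Electron microscopy will help only partly. Bacterial cells and spores overlap melanosomes in size, and a melanin film need have no distinctive shape. Coating after mapping is the right order and does not affect the spectra.

I would expect the melanin-positive area to overestimate surviving feather pigment, possibly greatly, and even to exceed the starting area. Run white, melanin-free feathers through the same culture, alongside feather-free inoculated clay, sterile incubations and untreated grey feathers. The sterile controls will also reveal any non-enzymatic darkening. To separate the sources within a chip, use ring-labelled carbon-13 tyrosine, so that new melanin gives shifted fragments, or use a tyrosinase-deficient strain. Without that separation, report the result as total melanin-positive area.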